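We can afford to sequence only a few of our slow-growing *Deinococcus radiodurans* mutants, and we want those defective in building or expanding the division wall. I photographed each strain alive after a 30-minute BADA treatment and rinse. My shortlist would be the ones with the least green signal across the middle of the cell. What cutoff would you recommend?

First reimage the mutants and their parent with a Nile Red membrane counterstain. Even healthy, growing septa take up essentially no BADA under these conditions, so your cutoff could simply rank background. Evidence is sparse, so verify this in the parent.

Judge septum formation in red. To assess expansion, compare one newborn cell's red-only septum after washing with the red-only exterior of a stage-matched daughter pair one doubling later, omitting the new septum. Use each strain's own doubling time. Assuming the label stays put, prioritize strains with abnormal septa or reduced lengthening.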